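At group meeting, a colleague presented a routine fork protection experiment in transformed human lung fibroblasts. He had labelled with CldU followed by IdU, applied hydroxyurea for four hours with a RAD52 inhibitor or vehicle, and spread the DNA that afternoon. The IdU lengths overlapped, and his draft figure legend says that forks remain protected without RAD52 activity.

Review: That legend is premature, because losing one nascent strand leaves the other staining at full length. Repeat with and without 50 µM mirin. Permeabilise the cells, then incubate each condition with 20 U/mL S1 nuclease in zinc-containing acetate buffer at pH 4.6, or buffer alone, for 30 minutes at 37°C before spreading. S1 digests the surviving single strand. Compare against equally digested vehicle controls. Shortening seen only with S1, and prevented by mirin, supports MRE11-dependent degradation. Evidence for this effect is limited, so replicate it in these cells.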